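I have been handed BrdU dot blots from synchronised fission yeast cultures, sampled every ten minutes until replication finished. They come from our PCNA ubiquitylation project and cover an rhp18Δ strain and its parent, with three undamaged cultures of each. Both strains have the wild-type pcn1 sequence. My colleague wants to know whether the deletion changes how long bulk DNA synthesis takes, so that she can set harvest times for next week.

These data arise as cells build BrdU into new DNA, so the signal climbs during S phase and levels off at its end.

Such curves can mislead when the mutant is pcn1-K164R and a delay is credited to lost modification. That substitution probably weakens PCNA itself, since removing the ubiquitin ligase does not reproduce its slow bulk replication. Here both strains make normal PCNA, and the question concerns the deletion alone. A direct comparison with the parent will answer it.

I will subtract background, correct for DNA loading and divide each signal by that culture's final plateau. Then I will read off when incorporation starts and how long it takes to climb from 25% to 75%, so that a late start is not mistaken for slow synthesis. I expect similar durations, but results vary between laboratories, so I will check that against the spread among our replicates. My colleague will get the difference, its uncertainty and the time at which each strain reaches the halfway point.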